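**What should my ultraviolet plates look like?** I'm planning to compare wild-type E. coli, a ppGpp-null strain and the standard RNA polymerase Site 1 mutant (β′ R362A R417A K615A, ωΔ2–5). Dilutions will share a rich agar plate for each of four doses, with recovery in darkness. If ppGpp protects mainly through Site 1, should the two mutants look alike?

**Best answer:** People will warn you about light-driven repair, but dark recovery takes care of it. What catches my eye is that a small edit is being trusted to abolish a response. Proteins can often manage with the parts that remain. The light sensor AsLOV2 has a well-known "insensitive" mutant that still switches under prolonged blue light, probably through another reaction of its retained pigment.

Your polymerase retains most of the pocket that recognises ppGpp's guanine, so some binding may survive. Whatever the explanation, this strain tolerates damage substantially better than ppGpp-null cells, which could persuade you to reject a correct hypothesis.

The standard allele makes Site 1 look less important than it is. Add β′ K615A I619A D622A Q623A, with normal ω, to remove base recognition. Expect that strain to resemble the ppGpp-null, although the null stays slightly more sensitive at low doses. Don't interpret a weak phenotype until you have checked that the mutant's purified elongation complexes have lost ppGpp binding.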